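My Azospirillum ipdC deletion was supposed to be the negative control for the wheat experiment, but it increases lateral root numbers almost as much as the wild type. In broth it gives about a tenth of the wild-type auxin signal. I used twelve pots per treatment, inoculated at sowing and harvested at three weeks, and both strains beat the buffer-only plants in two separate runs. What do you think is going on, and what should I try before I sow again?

My best bet is that much of the effect doesn't need ipdC. Azospirillum also makes nitric oxide, which promotes lateral roots. Alternatively, the residual auxin is enough at your dose, or the mutant makes more on roots than in broth. It keeps the enzymes after IpdC, so it might even finish auxin from an intermediate supplied by roots or other microbes. That's a long shot, but you can check by measuring auxin in rhizosphere extract incubated with and without the mutant.

Before sowing, run a week-long seedling pouch assay with both strains at 10^5, 10^6 and 10^7 washed cells per seed, alongside buffer and heat-killed cells. If the mutant falls behind at low doses, the response was saturated, so inoculate more lightly. Include a set with the nitric oxide scavenger cPTIO. Losing the response would justify testing a nitrate reductase mutant, although cPTIO also blocks the plant's own signaling. Plate root homogenates to compare colonization.

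For the pots, use heat-killed cells as your negative control if they prove inactive, and score laterals per centimeter of root.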